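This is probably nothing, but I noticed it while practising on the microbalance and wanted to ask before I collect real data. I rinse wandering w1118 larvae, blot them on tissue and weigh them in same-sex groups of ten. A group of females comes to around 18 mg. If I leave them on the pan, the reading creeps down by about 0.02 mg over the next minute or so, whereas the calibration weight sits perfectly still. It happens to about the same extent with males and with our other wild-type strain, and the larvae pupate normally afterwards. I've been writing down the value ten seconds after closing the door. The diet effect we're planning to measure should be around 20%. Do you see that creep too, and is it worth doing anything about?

That creep is normal, and it's almost certainly water evaporating from the cuticle and the larvae themselves. The steady calibration weight suggests the balance is fine.

Losing 0.02 mg from 18 mg is about 0.1%, roughly two hundred times smaller than your expected diet effect, so it needs no correction. Keep reading at ten seconds and go ahead with the real data.

Leftover rinse water and larval age will contribute more variation, so blot the same way each time, keep the interval before weighing similar, and pick larvae at the same point in wandering. Alternate between diets during each session, and collect from several vials per diet, treating the vial as your replicate.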